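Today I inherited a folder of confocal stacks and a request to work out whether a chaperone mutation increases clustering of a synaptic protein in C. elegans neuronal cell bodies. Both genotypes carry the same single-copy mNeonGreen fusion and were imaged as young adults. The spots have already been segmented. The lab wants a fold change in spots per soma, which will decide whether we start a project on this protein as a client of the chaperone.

Images like these arise when a protein gathers into structures, but also when its tag gathers unaided. In worm neuronal cell bodies, mNeonGreen can form largely immobile foci despite being a monomer in vitro. Overexpression makes them prominent, and a single copy still gives weak ones. Our low dose is therefore no guarantee, and retagging the other end would give none either. Nor will the artefact necessarily cancel between genotypes, since a chaperone mutation might alter the tag's behaviour.

I need unfused mNeonGreen in both backgrounds, with promoter, brightness, neurons and age matched to the fusion. I will compare spot sizes and counts without saturating the detector. I also need the single-copy fusion rebuilt with mEYFP, checked for A206K, because that tag stays diffuse on its own.

If spots persist with mEYFP, are missing from the tag-only animals and agree with antibody staining, I will calculate the fold change from the mEYFP strains. Little is known about how often fusions are affected, so for now I will label the counts as possible tag aggregates.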